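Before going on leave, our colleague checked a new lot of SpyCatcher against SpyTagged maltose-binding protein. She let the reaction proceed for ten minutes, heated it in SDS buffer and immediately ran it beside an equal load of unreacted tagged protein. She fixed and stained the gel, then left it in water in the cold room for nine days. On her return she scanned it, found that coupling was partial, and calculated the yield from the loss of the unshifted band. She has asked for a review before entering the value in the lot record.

The nine-day wait came after electrophoresis, when the partners were already separated and fixed in different bands. A delay is a concern when a boiled sample sits in its tube with both unreacted partners, because conjugate may keep forming and raise the apparent yield. Her sample was run at once, and fixed bands cannot meet to react.

Her calculation stands. She should use 1 − U/U0, with U the unshifted band's intensity and U0 the unreacted reference's intensity from the same scan, and enter the result as the lot's ten-minute coupled fraction.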